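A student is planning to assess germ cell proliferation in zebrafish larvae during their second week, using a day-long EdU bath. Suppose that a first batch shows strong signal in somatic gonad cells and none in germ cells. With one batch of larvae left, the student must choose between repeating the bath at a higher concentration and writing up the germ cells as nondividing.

Should the student write it up? No. EdU immersion can miss multiplying germ cells even when neighboring soma labels strongly.

Is a stronger bath the better choice? It cannot be assumed to help, since the cause might be poor incorporation or replication stalled by the exposure.

How should the remaining larvae be used? Results vary between labs, so retest the bath on wild types while counting germ cells in untreated siblings at days 10 and 12. If counts rise without labeling, rely on counts and phospho-histone H3 staining of unexposed larvae.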